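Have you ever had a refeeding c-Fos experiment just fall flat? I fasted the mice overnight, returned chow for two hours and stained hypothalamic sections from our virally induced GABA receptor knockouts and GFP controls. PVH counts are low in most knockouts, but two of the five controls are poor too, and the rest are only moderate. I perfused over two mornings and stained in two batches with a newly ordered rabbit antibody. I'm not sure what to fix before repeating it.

Flat c-Fos runs are common, and with two poor controls I'd suspect the staining first, particularly with a new antibody and two batches. The knockout result isn't interpretable yet, but you may not need new mice.

Sort the counts by staining batch and perfusion morning, then look at the NTS or DMH, which should also respond to refeeding. Weak signal everywhere in one batch points to staining. If it follows the morning, suspect fixation or timing. Good signal elsewhere with a quiet PVH suggests mismatched section levels or real biology.

Titrate the antibody on spare sections alongside known positive tissue, trying roughly 1:500, 1:2,000 and 1:5,000 for two nights at 4 °C. Include the old antibody if any remains. Then restain all animals together and count blind at matched levels. If signal stays weak, try citrate retrieval or DAB amplification.

The other likely problem is that some mice ate little or started late. For a repeat, house them singly, habituate them to handling, fast them in clean cages and weigh what each eats. Stagger food return so each is perfused two hours later, alternating groups, and postfix all brains equally, no longer than overnight.

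Add fasted-only mice of both groups, since losing inhibition could shift baseline c-Fos. If the controls become robust and the knockouts stay low despite eating as much, the effect is probably real. Before calling those neurons unresponsive, check Nissl counts and cleaved caspase-3 on spare sections. Adult deletion of the GABA-A γ2 subunit, and possibly others, can kill PVH neurons within about two months, which would also lower c-Fos counts.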